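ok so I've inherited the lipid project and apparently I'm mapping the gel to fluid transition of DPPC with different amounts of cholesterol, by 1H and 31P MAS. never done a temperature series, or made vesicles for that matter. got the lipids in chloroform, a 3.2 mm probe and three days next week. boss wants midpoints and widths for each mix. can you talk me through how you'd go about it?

I'd make multilamellar vesicles, which need no extrusion, and follow the transition mainly by 1H, with 31P as a check. Try 0, 10, 20 and 30 mol% cholesterol, prepared this week.

1. Mix about 20 mg of lipid per sample in glass, using glass syringes. Dry under nitrogen in a hood, then under vacuum overnight.

2. Add 20 to 30 µL of D2O, hydrate sealed at 55 °C, and do five freeze, warm and vortex cycles. Spin the paste into sealed rotor inserts. Weigh before and after each run, because drying raises the transition temperature.

3. Spend the first morning calibrating temperature with KBr (79Br, -0.025 ppm/K, anchored at room temperature with slow spinning). Use 5 kHz for the calibration and samples, and keep gas flows fixed.

4. Run pure DPPC first. It should melt sharply near 41 °C, and its apparent width shows your instrumental resolution.

5. Heat from 25 to 55 °C, in 0.5 to 1 K steps between 37 and 45 °C and 2 to 3 K steps elsewhere. Allow five minutes to settle and check the tuning. Budget five or six hours per sample, including a few cooling points.

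6. At each point, take a 1H spectrum (16 scans, 4 s delay) and a 31P spectrum (128 scans, 3 s delay), with modest proton decoupling to limit heating.

7. Plot the height of the chain CH2 peak near 1.3 ppm, which sharpens dramatically on melting. Fit a sigmoid with sloping baselines, and report the midpoint and 10 to 90% width. Compare with the 31P linewidth.

Cholesterol broadens the transition, and by 30% there may be no meaningful midpoint, so tell your boss to expect that. Extend that run to 60 °C or so if the probe allows, and use spare time for 5 and 15%.

If 31P barely changes, static spectra at a few temperatures show the anisotropy better. DSC on leftover paste is the best independent check.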